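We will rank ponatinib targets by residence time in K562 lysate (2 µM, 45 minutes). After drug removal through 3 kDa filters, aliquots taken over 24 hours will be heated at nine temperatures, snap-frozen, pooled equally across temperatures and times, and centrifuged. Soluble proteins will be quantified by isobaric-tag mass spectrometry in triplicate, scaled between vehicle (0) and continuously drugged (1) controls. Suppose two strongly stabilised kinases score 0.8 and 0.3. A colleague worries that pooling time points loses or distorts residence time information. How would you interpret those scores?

Let's follow one kinase molecule. It binds ponatinib, passes through the washout, and waits until we heat it. If it is still occupied, it is more likely to stay soluble. Heating and freezing essentially fix that outcome, so pooling just averages the aliquots. We lose the curve's shape, but slower dissociation still gives a larger average. With strong stabilisation and separate scaling for each kinase, pooling is very unlikely to reverse a gap of 0.5.

During the wait, though, our kinase could release drug and bind it again. Ponatinib is lipophilic and potent, so some will remain with the lysate proteins, and nanomolar leftovers could inflate scores appreciably. To reverse the order, the 0.8 kinase would have to release drug faster yet recapture it much more efficiently. That is possible, but tight binding by this kind of inhibitor usually accompanies slow release, so rebinding more probably stretches the gap.

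We should read the 0.8 kinase as having the longer apparent residence time. It retained about 80% of its full stabilisation averaged over our sampling times, against 30% for the other. We cannot turn that into half-lives or a 2.7-fold difference in residence time. For intrinsic off-rates, we would need separate time points with rebinding blocked.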